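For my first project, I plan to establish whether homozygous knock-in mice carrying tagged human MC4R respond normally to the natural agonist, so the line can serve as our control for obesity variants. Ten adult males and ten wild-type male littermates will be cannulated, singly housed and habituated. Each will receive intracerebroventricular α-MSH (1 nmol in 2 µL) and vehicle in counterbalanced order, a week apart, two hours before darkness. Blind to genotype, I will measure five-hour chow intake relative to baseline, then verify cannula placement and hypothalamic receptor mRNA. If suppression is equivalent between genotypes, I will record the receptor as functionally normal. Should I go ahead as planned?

We have littermates, habituation, counterbalancing and blinding, so background, stress and order effects are reasonably covered. A week is ample washout for α-MSH, and the placement check catches missed injections. To get from equal suppression to a normal receptor, though, we need intake to change when receptor function changes.

Let's see whether it would at this dose. Putting 1 nmol into roughly 40 µL of cerebrospinal fluid gives about 25 µM initially, against a receptor that responds in the nanomolar range. We don't know the concentration in the hypothalamus, but even a hundredfold loss could leave it near saturation. Now suppose the tag or the human sequence halves surface expression or reduces potency tenfold. With excess agonist and spare receptors, both genotypes could still suppress feeding fully, while the knock-in responds poorly to its own α-MSH. Normal mRNA would not expose this, since it tells us nothing about trafficking or coupling. We would then be judging obesity variants against a control that already has the kind of defect we want to study.

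Could rapid clearance rescue us by bringing the concentration into the sensitive range? It might, but one dose cannot show that it has. Clearance also creates its own problem, because we inject two hours before the mice begin most of their eating. If the effect has largely faded by then, the genotypes could match because neither shows much suppression.

So we should not go ahead as planned, because there is a real risk of certifying an impaired receptor. We should run a counterbalanced dose series, say vehicle, 0.03, 0.1, 0.3 and 1 nmol, although the exact range is a guess, and inject just before darkness. We can call the feeding response normal if the wild types show graded suppression and the knock-in curve matches theirs within a margin set beforehand.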